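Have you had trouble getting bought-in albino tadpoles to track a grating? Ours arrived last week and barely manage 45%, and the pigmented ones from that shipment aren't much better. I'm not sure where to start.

Albinos often track less well, but with the pigmented animals also struggling, my first bet is that the whole shipment is still unsettled by transport and new water. Give them another week at 20 to 22°C, assuming they're Xenopus laevis, with regular food and a 12 hour light cycle. Check ammonia, nitrite and pH, and keep the lighting modest for the albinos.

Count how many just sit still, since recently fed tadpoles often swim too little to score. Move both groups into clean, food-free water about 24 hours before testing, and feed straight afterward. The best fast length is uncertain, so check that more of them swim.

The quickest way to narrow it down is to run a few tadpoles known to track, if you have any, fasted the same way. If those fail too, look at the rig. Try high-contrast stripes, each about 20 to 30 degrees wide, at roughly 5 rpm, then vary the speed. Use shallow water, remove glare and vibration, and allow five minutes to settle.

If only the new animals fail, stage them, since they may differ from what you ordered. Aim for about stages 47 to 50, and test only those swimming steadily, at the same time each day, noting how many you leave out.

Also score a few trials with the grating still. If your measure is time spent swimming in the stripes' direction, 45% is about chance, so they may not be tracking at all.

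Get the pigmented group working first. If the albinos still lag, try dimmer light and wider stripes, and compare them only with albino controls. If neither improves on a proven rig, ask the supplier for another clutch.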